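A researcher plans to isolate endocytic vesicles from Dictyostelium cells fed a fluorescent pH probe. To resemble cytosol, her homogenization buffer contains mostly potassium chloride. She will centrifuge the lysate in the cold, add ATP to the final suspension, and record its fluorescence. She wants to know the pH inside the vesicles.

What should she change, and why?

She should replace KCl with about 210 mM sucrose in 20 mM HEPES, adjusted to pH 7.3 with Tris. Monovalent ions exceeding roughly 25 mM can make these vesicles aggregate and lose acidity.

Can she wait until the assay to switch buffers?

No. ATP may not rebuild a lost gradient, so she must protect it throughout isolation.

How firm is the salt limit?

It is approximate, and findings conflict between laboratories. She should vary salt at constant osmolarity and examine both pH and aggregation.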